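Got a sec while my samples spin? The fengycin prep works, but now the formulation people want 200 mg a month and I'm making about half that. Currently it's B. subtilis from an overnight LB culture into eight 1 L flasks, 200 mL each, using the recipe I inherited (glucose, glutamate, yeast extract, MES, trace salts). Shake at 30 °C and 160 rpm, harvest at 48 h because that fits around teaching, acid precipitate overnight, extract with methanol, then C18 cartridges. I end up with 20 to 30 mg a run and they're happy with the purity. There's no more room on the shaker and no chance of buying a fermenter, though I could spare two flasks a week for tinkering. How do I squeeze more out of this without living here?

Try a later harvest first, because fengycin often keeps accumulating well past 48 hours. Inoculating Friday and harvesting Monday gives you 72 hours with no extra work. You're recovering only about 13 to 19 mg/L, so doubling is plausible.

1. Use the first two spare flasks for a time course at 48, 72 and 96 hours, measuring fengycin and pH. In one, replace all the MES with 100 mM MOPS (20.9 g/L free acid), adjusted to the same starting pH. MES can suppress production of other B. subtilis lipopeptides, so the swap is worth a flask, though fengycin may not respond and pH may drift a little more.
2. During your next prep, assay the cell pellet, acid supernatant, a second methanol extract, and the cartridge flow-through and wash. Precipitate at pH 2, extract two or three times, and dilute to about 30% methanol or less before loading, since strong solvent or overloading lets product through.
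3. Then test one change a week against a control flask. Start with glucose if it runs out, adding 10 g/L at 24 hours. If pH falls below about 6, try 100 mM MOPS at pH 7.
4. Try 300 mL per flask, comparing milligrams per flask. Fengycin often tolerates modest aeration, so the extra volume may come free.

Repeat any winner before switching all eight, and recheck purity. To save time, freeze the acid pellets and purify them together monthly. If you're still short, ask around for a stronger producer, checking that its homologue mix suits the formulation people.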